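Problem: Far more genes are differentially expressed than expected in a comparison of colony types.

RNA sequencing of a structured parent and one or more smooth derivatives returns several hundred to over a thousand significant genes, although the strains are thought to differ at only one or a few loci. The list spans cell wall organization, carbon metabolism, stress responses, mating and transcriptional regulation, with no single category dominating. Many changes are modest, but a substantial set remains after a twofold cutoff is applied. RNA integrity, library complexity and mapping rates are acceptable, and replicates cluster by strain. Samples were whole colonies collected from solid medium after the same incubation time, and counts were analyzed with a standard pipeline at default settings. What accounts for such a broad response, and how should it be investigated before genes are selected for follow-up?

The breadth is most likely real but largely indirect. Losing colony structure can itself change expression very little, so first suspect a genetic change with wide effects: aneuploidy, which can switch colony morphology, a mutation in a global regulator, or loss of FLO11 expression. Differences in oxygen and nutrient access, growth rate and the proportions of dividing, starved and stationary cells may contribute. Whole-colony RNA averages over these populations, and equal incubation time does not ensure equal developmental stage. Batch effects are also possible if strains were plated or extracted separately.

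Start with the existing data. Plot fold change by chromosomal position, since an extra chromosome raises its genes about twofold in a haploid or 1.5-fold in a diploid. Compare the list with environmental stress response and slow-growth signatures, and check FLO11 levels and whether processing date coincides with strain. Inspect mating-type and haploid-specific genes, because on/off differences suggest a change in MAT status. Confirm suspicions by genome sequencing, MAT PCR or flow cytometry, and test growth on glycerol to exclude petites. Replace derivatives with unintended changes, or analyze them separately.

Next, separate genotype from architecture with a smooth control that largely keeps FLO11 expression. Try cis3Δ, checking both traits, since they may not hold in your background. Using flo11Δ alone can overstate the effect of smoothness, because it alters many genes, including its own regulators TEC1 and MGA1, possibly through feedback. Profile the parent, the derivatives and each deletion in the parental background, both in young colonies before structure appears and in mature ones. Use at least three biological replicates, equal colony spacing, one batch of plates and randomized extractions. Late changes of similar size in all smooth strains are candidate consequences of smoothness, whereas early changes are better candidates for causes. Changes confined to flo11Δ and derivatives with low FLO11 suggest a response to reduced Flo11, and may still include causal regulators. If young colonies yield too little RNA, pool them or use exponential liquid cultures.

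For selection, test directly against a fold-change threshold, using lfcThreshold in DESeq2 or glmTreat in edgeR, because the defaults only test for a nonzero difference. Favor early changes shared by independent derivatives, and test ten or so by deletion or restored expression. If the list remains diffuse, backcross and sequence pools of smooth and structured segregants to map the cause directly.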